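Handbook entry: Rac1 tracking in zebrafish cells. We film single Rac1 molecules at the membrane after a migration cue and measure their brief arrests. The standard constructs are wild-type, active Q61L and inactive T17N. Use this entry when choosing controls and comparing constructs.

1. Use unstimulated wild-type as the low reference. T17N holds its exchange factors, and any slow partner can cause arrests, so it might exceed Q61L.
2. Track activators and effectors under the same cue, because either may dominate. After EGF, SOS1 is trapped about twice as much as BRAF, probably explaining heavy trapping of inactive KRAS S17N.
3. Measure GTP loading and activator colocalization, since arrests alone cannot establish activity.
4. Check by depleting the exchange factor, because KRAS findings vary between labs and may not transfer to Rac1.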